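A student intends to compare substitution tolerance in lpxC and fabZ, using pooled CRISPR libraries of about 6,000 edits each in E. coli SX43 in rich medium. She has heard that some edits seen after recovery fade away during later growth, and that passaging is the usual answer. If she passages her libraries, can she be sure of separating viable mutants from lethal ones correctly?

Most people would first sequence after recovery and count every detected edit as tolerated. That gives higher estimates than later sampling, and unevenly so: expect fabZ to lose more than lpxC. Passaging is her best bet, but it carries no guarantee. It has not been shown to classify viability more accurately, and it may remove viable slow growers. It does provide a workable common endpoint, because dropout largely levels off by about 15 generations.

1. Build independent libraries to confirm agreement, and sequence after recovery. Estimate coverage from designed synonymous edits; about 96% is achievable.
2. Expand overnight and sample as generation zero.
3. Dilute into three cultures, keeping OD600 at or below 0.5. With about 15% of cells edited, transfer at least 4 × 10^7 cells each time.
4. Sample at 5, 10 and 15 generations, summing log2(final OD/starting OD) across passages.
5. Count only chromosomal reads carrying both the substitution and its accompanying silent edits. Subsample to equal reads per variant, and plot the fraction of edits with fewer than ten reads against generations.
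6. Track synonymous and known lethal edits. If lethal edits keep falling, try longer passaging first. If many synonymous edits vanish, check depth and bottlenecks.
7. At the common endpoint, divide detected edits (mean read count above zero) by designed edits. Expect roughly four-fifths, with the remainder including edits already absent at recovery.
8. For variants with at least five starting reads, regress log frequency on generations, weighting by inverse Poisson variance, and subtract the modal slope. Flag survivors at least two standard deviations below zero as impaired or still disappearing; expect a few percent.

Some substitutions at presumed catalytic residues survive passaging, so surprising survivors should be rebuilt individually before being called functional. The student should report tolerance at generation 15, alongside the drop since recovery, without declaring the missing edits lethal.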